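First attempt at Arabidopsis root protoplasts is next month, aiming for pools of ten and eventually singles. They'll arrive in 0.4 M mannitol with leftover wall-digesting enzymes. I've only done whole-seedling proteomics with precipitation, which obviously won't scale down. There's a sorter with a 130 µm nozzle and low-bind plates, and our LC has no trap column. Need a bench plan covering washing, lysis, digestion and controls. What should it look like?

I would wash gently, sort into a one-well digest and inject directly, keeping mannitol carryover minimal because you have no trap.

1. Filter through 40 µm mesh. Wash three times in 0.4 M mannitol with 10 mM MES, pH 5.7, without BSA, spinning at 100 to 200 g for five minutes with low braking.
2. Sort promptly at low pressure, gating on fluorescein diacetate positive cells. Check intactness and aim on a slide first.
3. Collect into 1 µL of 100 mM TEAB with 0.1% DDM. Spin, seal, freeze, then heat at 70 °C for ten minutes under a heated lid.
4. Cool and add 1 µL containing 2 ng trypsin/Lys-C for singles or 5 ng for pools. Digest for two hours at 37 °C.
5. Add 2 µL of 1% formic acid and inject, diverting the early flow if possible. Sorted droplets carry only nanolitres, so skip clean-up.

Include reagent blanks, equal numbers of cell-free droplets from the final suspension, 100-cell wells and a diluted bulk protoplast digest. Add the fungal enzyme sources to your search database, and wash more if they dominate.

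Rehearse with pools before trying singles. If sorting bursts the cells, hand-pick through fresh wash drops, desalting if you transfer much mannitol.

To recover cysteine peptides, try about 1 mM final DTT in step 4. The acid suppresses reoxidation, so skip alkylation and search with unmodified cysteine. The benefit varies between labs and may not extend to protoplasts, so compare identifications in pools with and without it.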